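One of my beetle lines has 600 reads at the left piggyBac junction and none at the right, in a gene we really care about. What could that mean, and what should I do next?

My best bet is a real insertion whose right junction was missed. The two ends amplify independently, so the right can vanish because its restriction site is too near or too far, or its flank is AT-rich, repetitive or different from the reference. Small differences in efficiency compound every cycle, so 600 reads at one end do not guarantee any at the other. Less likely, the right end is deleted or still joined to donor backbone. The left junction could also be a ligation chimera, a mismapped repeat or contamination from another line.

Check the reads first. The left ones should run through the very end of piggyBac into TTAA and then uniquely mapping sequence. Varied shear points, if you sheared, are reassuring, as is the same left junction in a separate library from another beetle of the line. A restriction site at the join or the same junction in unrelated lines is suspicious. Search the unfiltered right-end reads for the expected flank and for backbone. If right junctions are missing in all your lines, suspect that primer or library.

The deciding experiment is PCR on fresh DNA. Design genomic primers about 300 to 500 bp either side of the site, pair each with the appropriate outward piggyBac primer, and also run the two together. Include your uninjected strain, whose product will show that both genomic primers work, and Sanger sequence the bands.

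If both junctions amplify with a TTAA at each, you have a normal insertion. If only the left does, try a primer deeper inside the element and genomic primers 1, 3 and 5 kb out, using a long-range polymerase, to catch a deletion. Test for backbone too. If neither amplifies in marker-positive beetles and the controls work, the call is probably false. Should the right side remain elusive, nanopore sequencing across the locus is the best fallback.

Keep the line going meanwhile, and check that the left junction follows the marker in an outcross. Before attributing a phenotype to this gene, measure its transcript and seek agreement from RNAi or a second allele, because an intronic insertion may do nothing and a flanking deletion could affect a neighbour.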